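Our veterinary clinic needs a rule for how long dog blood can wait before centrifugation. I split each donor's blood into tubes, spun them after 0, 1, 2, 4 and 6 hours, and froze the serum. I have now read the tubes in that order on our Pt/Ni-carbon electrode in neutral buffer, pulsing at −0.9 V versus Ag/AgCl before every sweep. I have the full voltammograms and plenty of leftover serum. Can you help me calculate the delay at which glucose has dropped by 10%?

Please reread the sera before setting a cutoff. Blood cells do consume glucose, but this electrode also loses signal when reused without cleaning. Your longest delays were measured last, so the two effects are entangled and the permitted wait could come out too short.

First, change the instrument program, which matters most. With no stirring, give 20 s at −0.9 V and sweep at once from 0 to +0.8 V and back, starting with 50 mV/s. Then keep the electrode at −0.2 V for 60 s before you remove the sample and load the next.

The likely culprit is gluconate stuck to oxidized nickel, where the glucose reacts, and a slightly negative potential appears to let it go. Your existing pulse does not accomplish this, despite being more negative. Borrowing platinum's oxidative cleaning is also a poor bet, because the platinum mostly just raises the local pH, and holds as mild as 0 to +0.2 V leave the electrode less reusable.

Second, verify the setting, since nobody should take it as a proven optimum. Give separate electrodes either no hold or one of a few holds around −0.2 V, and measure your most concentrated standard over and over. Use whichever changes least. Include the raw peak heights in that judgment, as ratios can look steady while active sites disappear.

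Third, put the electrode through five cycles in fresh buffer, looking for a smaller background and clearer nickel peaks. Build a new calibration from |oxidation current near +0.7 V / reduction current near +0.5 V|, and find its linear range and detection limit.

Fourth, dilute the sera fivefold with buffer and randomize their order. Include blanks, which should come back to baseline, and spiked sera, which should show nearly full recovery.

Finally, express each result as a percentage of that dog's zero-hour value. Fit these against delay, allowing for repeated measurements within dogs, and estimate the time at 90% with a confidence interval. Set the clinic's limit on the early side, leaving room for the samples that decline fastest.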